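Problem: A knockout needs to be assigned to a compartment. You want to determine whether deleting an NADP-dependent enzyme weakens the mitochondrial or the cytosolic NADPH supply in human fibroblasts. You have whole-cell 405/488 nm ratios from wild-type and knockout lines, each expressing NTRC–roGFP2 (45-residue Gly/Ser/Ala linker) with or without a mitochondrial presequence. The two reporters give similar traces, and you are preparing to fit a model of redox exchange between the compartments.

The usual course is to label each trace by its targeting peptide and start fitting. However, this sensor's long linker can leave it in the cytosol even when a presequence is attached. Your apparent coupling between compartments could be one pool measured twice.

Suspend the modelling and image the existing reporter against a mitochondrial marker. Diffuse fluorescence means its traces cannot be treated as matrix data.

To fix this, cut the linker to 30 Gly/Ser/Ala residues and use the ordinary cytochrome c oxidase subunit 8 presequence. This shorter fusion reaches mitochondria with its NADPH response intact. Stronger presequences and different linker compositions remain unproven, so they come later. Because the supporting evidence is slim, view the short and long forms side by side with the same presequence, adding protease protection if matrix localization must be proved. The cytosolic reporter can stay as it is.

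Next, perturb NADPH supply and compare the new reporter with a linker-matched control whose four NTRC active-site cysteines are serines. Calibrate by complete reduction and oxidation in mitochondria, include time-matched untreated cells, and fit the model to fresh recordings.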